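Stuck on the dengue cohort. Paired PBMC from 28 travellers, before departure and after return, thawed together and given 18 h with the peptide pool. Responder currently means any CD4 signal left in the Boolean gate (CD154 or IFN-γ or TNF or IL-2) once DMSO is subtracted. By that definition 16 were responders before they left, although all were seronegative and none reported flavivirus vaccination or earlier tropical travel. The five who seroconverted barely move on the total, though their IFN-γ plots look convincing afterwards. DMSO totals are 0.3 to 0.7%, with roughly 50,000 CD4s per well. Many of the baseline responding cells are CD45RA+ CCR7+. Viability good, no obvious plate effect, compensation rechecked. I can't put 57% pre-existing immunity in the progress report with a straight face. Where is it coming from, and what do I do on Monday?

Your 57% most likely comes from the responder definition. With no true response, about half of samples will exceed DMSO by chance. The OR gate also accumulates background, probably mostly CD154 after 18 hours, burying real IFN-γ responses. The naive phenotype argues against cross-reactive memory.

CD154 background varies between labs, so on Monday check whether CD154-only cells dominate your DMSO wells and fail to rise in seroconverters. Then call responders on CD4s making IFN-γ, TNF or IL-2, reporting CD154-only cells separately. As a starting rule, require at least three times DMSO, ten events and a one-sided Fisher's test at a 1% false discovery rate. Fix this before reanalysing, then compare paired changes against seroconversion. Use CD154+ IFN-γ+ and CD154+ TNF+ as secondary readouts, excluding CD45RA+ CCR7+ cells.

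This rule can miss weak responses. If counts are too sparse, repeat with spare vials, aiming for 200,000 CD4s and duplicate DMSO wells. In the report, say that the original definition didn't discriminate from background, and label the revision post hoc.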